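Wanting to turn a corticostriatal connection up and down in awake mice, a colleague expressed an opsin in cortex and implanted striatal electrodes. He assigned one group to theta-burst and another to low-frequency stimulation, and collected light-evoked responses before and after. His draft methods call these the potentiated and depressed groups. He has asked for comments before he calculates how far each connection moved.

The group names assume what the experiment must establish. Patterns that work in slices also work in some awake preparations, but in others they accomplish almost nothing. When mouse orbitofrontal cortex is stimulated and dorsomedial striatum recorded, expect little from theta-burst or 5 Hz, and strong depression from several minutes of 60 Hz. That expectation has limited support, and laboratories get differing outcomes for unknown reasons. He should check his own pathway as follows.

1. Add time-matched animals that receive test pulses alone. This matters most, because drift can pass for plasticity in a before-and-after comparison.
2. Compare several protocols that the opsin can follow. In the orbitofrontal pathway, include five minutes of 60 Hz as a positive control for depression.
3. Set the power beforehand for reliable responses, roughly 8–30 mW. Deliver 15 ms test pulses at 0.2 Hz for 30 minutes before and after induction.
4. Measure peak-to-peak amplitude in the 100 ms following each pulse. Retain electrodes where, during baseline, it significantly exceeds that of the preceding 100 ms.
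5. Calculate 100 × amplitude / mean baseline amplitude in one-minute bins.
6. Average each animal's electrodes, since they are correlated. Subtract the control group's change from each stimulated group's change and report a confidence interval.
7. Before interpreting a flat result, verify that light evokes spikes and that a positive control moves the response. For acute enhancement in the orbitofrontal pathway, cocaine at 20 mg/kg intraperitoneally serves this purpose.
8. Track movement, because 60 Hz can speed animals up during delivery and slow them afterward.

Until then, he should name the groups by the stimulation they received. A null would leave small or delayed effects possible, and even a clear change in field potentials could reflect cortical excitability as well as synaptic strength.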